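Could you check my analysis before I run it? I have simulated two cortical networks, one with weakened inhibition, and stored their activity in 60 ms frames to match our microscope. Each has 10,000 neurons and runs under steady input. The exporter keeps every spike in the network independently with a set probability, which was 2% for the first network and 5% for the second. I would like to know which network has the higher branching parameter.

Most people would fit all the exported spikes by multistep regression, and here that is right. The estimate can fall too low when a small, fixed set of neurons is summed into slow frames, which calls for comparing at a common neuron count. Your exporter drops spikes at random across the whole network, so the different percentages change only the amplitude b. Sum the spikes per frame, regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over common lags. After the usual stationarity checks, compare m directly.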